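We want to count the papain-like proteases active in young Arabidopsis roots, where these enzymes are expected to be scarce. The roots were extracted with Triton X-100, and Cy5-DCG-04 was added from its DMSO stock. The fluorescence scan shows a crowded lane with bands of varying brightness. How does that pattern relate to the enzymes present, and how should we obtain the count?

First hydrolyse the probe for one hour in 10 mM NaOH and 10% DMSO, immediately before use. The reason follows from how a band forms.

At each gel position, fluorescence is F = S + B, where S is active-site labelling and B is nonspecific labelling. Standard Cy5-DCG-04 is an ethyl ester that can tag many unrelated proteins. Cellular esterases convert it to the acid, but extracts may do so poorly. Scarce enzymes make S small, so most bands can be pure B.

A competitor blocks S, giving S = F(without competitor) − F(with competitor). When B dominates, this difference disappears into the noise. Extra probe may raise B too, so B itself must fall. The free acid can achieve that, probably because its carboxylate helps position it in the active site.

Label with 1 µM acid for one hour at pH 5.5 with 2 mM DTT. Count only bands lost after a 30-minute preincubation with 10 µM E-64. The benefit is supported only qualitatively, so compare both forms on your roots at equal loads.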